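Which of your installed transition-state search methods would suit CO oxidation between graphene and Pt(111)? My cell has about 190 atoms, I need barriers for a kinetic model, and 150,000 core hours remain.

I'd use climbing-image nudged elastic band (CI-NEB) to locate each path, then refine the saddle with the dimer method. I can't see your cluster's installed software, but both are available in VASP with VTST, CP2K and ASE. For VASP, check that VTST appears in OUTCAR, since a standard build ignores the climbing-image tag.

Relax the endpoints to 0.02 eV/Å and interpolate five images with IDPP. Converge the band to about 0.1 eV/Å, enabling climbing once it has roughly settled, then refine the highest image to 0.03 eV/Å. Use a 400 to 450 eV cutoff, fixed bottom Pt layers and PBE-D3 or optB88-vdW, because dispersion sets the graphene height.

Relaxed graphene can slide to suit each state, which a real sheet may not do. To see whether this shifts your barriers, compute the path both fully relaxed and with the sheet's x and y fixed at their starting values, leaving z free.

Time ten ionic steps before committing. At an illustrative 10 core hours per force evaluation, 150 band steps plus 300 dimer evaluations cost about 10,500 core hours. That would buy roughly ten barriers, or five computed both ways, leaving 30% for endpoints, frequencies and failures. Do CO + O first, then O₂ dissociation and diffusion.

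The best saving is to find each saddle on a small bare Pt cell, transfer it under graphene and go straight to the dimer. This also gives you the uncovered reference barriers. If the dimer wanders, return to NEB or seed it from a constrained scan of the forming carbon-oxygen bond.

Confirm one imaginary mode using a partial Hessian, and relax downhill both ways. For the kinetics, add zero-point and entropy corrections and test sensitivity to CO binding, which these functionals overestimate on Pt. Include reactant entry at edges or defects, solve the model separately for each graphene treatment, and report a range where they disagree.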